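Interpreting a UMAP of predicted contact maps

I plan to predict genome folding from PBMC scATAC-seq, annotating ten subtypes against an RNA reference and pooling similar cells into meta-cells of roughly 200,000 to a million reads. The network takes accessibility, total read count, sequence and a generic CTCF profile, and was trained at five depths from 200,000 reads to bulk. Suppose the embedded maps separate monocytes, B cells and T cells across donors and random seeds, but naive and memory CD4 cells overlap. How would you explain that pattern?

Start with what can differ between your meta-cells. Sequence and the generic CTCF profile are the same for all of them, so any structure in the embedding must come from accessibility or read count. Monocytes, B cells and T cells differ at many thousands of regulatory elements, whereas naive and memory CD4 cells share most of their accessible landscape.

One thing I would consider is depth, since lineages can yield different read counts and the network sees that number directly. To explain your pattern, depth would have to track lineage consistently across donors and outweigh those large accessibility differences. With training that spans your depth range, that is unlikely, and colouring the UMAP by read count is an easy check. Sparsity near 200,000 reads is more likely to blur fine distinctions than to invent three lineage groups.

The other is mixing during annotation and pooling. Transferred RNA labels are less certain between neighbouring T cell states, so some meta-cells may contain both. Naive and memory cells are usually distinguishable in scATAC-seq, however, and mixing would have to be extensive to cause the overlap alone. It probably just softens the boundary.

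I would read this as the expected hierarchy of similarity. Large lineage differences in accessibility produce distinct predicted maps, while the smaller, more local differences between CD4 states change few predicted contacts and get lost among shared domain structure and sampling noise. The separation is not independent evidence about folding, because the maps derive from accessibility, and the overlap does not show that the two states fold identically. If that distinction matters, embed the CD4 cells alone using deeper, depth-matched meta-cells, and compare their accessibility with their predicted maps to see where the distinction fades. Establishing real contact differences would need Hi-C or a similar assay on sorted cells.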